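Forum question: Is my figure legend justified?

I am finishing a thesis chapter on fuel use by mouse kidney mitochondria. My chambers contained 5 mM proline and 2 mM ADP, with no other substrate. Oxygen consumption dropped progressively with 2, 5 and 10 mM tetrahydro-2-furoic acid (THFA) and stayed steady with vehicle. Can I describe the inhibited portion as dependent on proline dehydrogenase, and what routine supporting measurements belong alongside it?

Best answer: Yes, that reading is sound. Kidney experiments become misleading when the inhibitor is S-5-oxo, THFA's newer relative. At 10 mM it slows proline respiration in mouse liver mitochondria but barely affects kidney, so an active enzyme can look uninvolved. You used THFA, which works in both, and can carry on with the ordinary workup.

1. Keep your present conditions. Proline must stay constant because it competes with THFA. Glutamate and malate would mask its contribution, and succinate would act synergistically with it.
2. For each dose, report fractional inhibition as 1 − (THFA rate ÷ vehicle rate).
3. Confirm inhibition of the enzyme at those same doses. Combine 0.25 mg mitochondria, 10 µg alamethicin, 1 µM cytochrome c and 10 mM proline in 50 mM phosphate, pH 7.4. Leave the tubes for 30 minutes at 25 °C.
4. Add half a volume of 10% trichloroacetic acid, then a tenth volume of fresh 0.1 M 2-aminobenzaldehyde in 40% ethanol. Wait 30 minutes and read at 440 nm against a blank lacking proline. Divide absorbance by (2.58 × path length in cm) to obtain product in mM.
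5. Record membrane potential. Polarization on proline should persist with rotenone and atpenin A5, vanish with myxothiazol, and respond to THFA.

If your chapter also claims that proline sustains ATP synthesis when complex I is blocked, add oligomycin after ADP, rotenone and proline. Hyperpolarization means the synthase was making ATP, whereas depolarization means it was running backward. THFA should remove the benefit, and extra glutamate should not reproduce it.

Your legend can stand, and there is no reason to repeat the titration with another inhibitor. Just keep the claim to isolated mouse kidney mitochondria, since intact cells and other species need their own validation.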